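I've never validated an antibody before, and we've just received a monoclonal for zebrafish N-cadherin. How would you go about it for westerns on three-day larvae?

The key test is whether the band disappears when N-cadherin does, so I'd compare wild-type larvae with cdh2 (parachute) mutants. Otherwise, use F0 crispants made with three guides and confirm editing. Severely affected fish may need collecting at one to two days, with age-matched controls.

- Pool about 30 anesthetized larvae and deyolk them in cold calcium-free Ringer's, since yolk proteins distort the region you need.
- Homogenize in 100 µL of RIPA with protease inhibitors, clear by spinning, and heat in reducing sample buffer at 70°C for ten minutes.
- Run 10, 20 and 40 µg on an 8% gel, wet transfer at 100 V for 90 minutes with cooling, and record total protein staining.
- Block in 5% milk and try 1:500 and 1:2,000 overnight at 4°C, including a secondary-only strip.

Expect a main band around 120 to 140 kDa, possibly with a faint precursor above. It should scale with loading and fall sharply in mutants across three independent clutches. If you see nothing, try nonreducing conditions, with adult zebrafish brain as a positive control.

If genetic controls aren't available, compare HEK293T cells with and without tagged zebrafish cdh2. That shows recognition, though not specificity in larvae, and their own N-cadherin may cross-react.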